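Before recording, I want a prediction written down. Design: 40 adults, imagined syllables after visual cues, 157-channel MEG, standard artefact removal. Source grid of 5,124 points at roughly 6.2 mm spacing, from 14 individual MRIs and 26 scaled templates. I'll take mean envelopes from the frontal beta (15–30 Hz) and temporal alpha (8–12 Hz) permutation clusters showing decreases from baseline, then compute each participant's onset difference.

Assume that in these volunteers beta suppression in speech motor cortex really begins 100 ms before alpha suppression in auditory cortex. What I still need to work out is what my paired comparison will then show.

Consider what the cortex goes through on each trial. Visual areas respond to the cue, speech motor populations lose beta synchrony as the syllable is prepared, and, on your assumption, auditory populations lose alpha synchrony 100 ms later. Both suppressions deepen over a few hundred milliseconds, so they last long enough for your envelopes to capture them.

Your clusters will include neighbours of those populations, because MEG blurs sources over centimetres despite the 6.2 mm grid, and templates add some error. To erase the delay, though, tissue with substantially different timing would have to supply much of a cluster's signal. Adjacent premotor and sensorimotor areas probably share similar beta timing, and leakage between your two regions is limited further by their different frequency bands. The most plausible contaminant is early visual alpha suppression entering the posterior temporal cluster. Unless that cluster extends well into occipitotemporal cortex, I would expect modest shortening of the gap. Repeating the extraction with anatomical motor and auditory labels would check this.

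The narrow alpha filter also smooths its envelope more than the beta filter does. With zero-phase filtering, that can pull alpha's apparent onset earlier. An abrupt change and a very low detection threshold could make this serious, but for gradual, trial-averaged suppression and an onset criterion scaled to each response, I would roughly expect a few tens of milliseconds.

I would write down that frontal beta suppression will significantly precede temporal alpha suppression, with a mean difference near 100 ms or somewhat less. If individual differences have a standard deviation of roughly 100–150 ms, your standard error will be about 16–24 ms, so even a measured lead of 70 ms gives a t value of about 3–4. Most participants should show beta first, with a minority reversed by estimation noise.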